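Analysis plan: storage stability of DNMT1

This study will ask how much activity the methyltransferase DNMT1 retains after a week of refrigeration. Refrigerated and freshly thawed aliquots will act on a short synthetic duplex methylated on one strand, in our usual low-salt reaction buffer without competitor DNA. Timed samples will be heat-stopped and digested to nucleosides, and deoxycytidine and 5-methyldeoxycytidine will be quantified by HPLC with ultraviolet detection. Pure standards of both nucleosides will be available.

Detection conditions need special attention when methylation is reported by a binding protein. In fluorescence polarization on short DNA without competitor, GST bearing three MBD1 methyl-binding domains discriminates poorly at 150 mM NaCl and well at 300–400 mM. That behavior is not uniform across laboratories, so users of that assay should compare both probes across those concentrations. Our measurement separates free nucleosides on a column and involves no methyl-binding detector. We will therefore use the standard procedure.

1. We will run independent reactions in triplicate for each storage condition, matching enzyme, duplex and methyl donor concentrations. A reaction without enzyme will provide the starting methylation level.

2. Samples will be stopped at fixed times, digested completely and injected in random order, so that instrument drift is not confused with a storage effect.

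3. Peak areas will be converted to molar amounts with a separate standard curve for each nucleoside, because the two absorb ultraviolet light differently.

4. For each sample we will calculate F = M/(M + C), where M is the amount of 5-methyldeoxycytidine and C is the amount of deoxycytidine. Using a ratio corrects for differences in the quantity injected.

5. Conversion will be calculated as (F − F0)/(Fmax − F0). Here F0 comes from the enzyme-free control, and Fmax is the value expected from the duplex's composition when every target site is methylated. This accounts for the methyl groups already on one strand.

6. Initial rates will come from the early, linear portion of conversion against time, with one slope per independent reaction.

We will keep our usual buffer and report retained activity as the mean refrigerated rate divided by the mean freshly thawed rate, with a 95% confidence interval.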